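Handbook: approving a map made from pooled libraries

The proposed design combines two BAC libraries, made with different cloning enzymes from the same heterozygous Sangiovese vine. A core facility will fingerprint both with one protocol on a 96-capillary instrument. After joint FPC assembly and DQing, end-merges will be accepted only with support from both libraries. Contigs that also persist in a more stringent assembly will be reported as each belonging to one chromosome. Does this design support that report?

The design also needs independent anchors. In capillary maps of heterozygous grapevine, different chromosomes can be joined during the initial build and first DQing steps, before any rule for end-merges applies. The DQer only retries at stricter cutoffs, which clones sharing many bands still satisfy. Most of these chimeras keep about 20% or more questionable (Q) clones, and most persist at 1e-60.

1. Archive the assembly before end-merging, so that errors can be traced to their stage.
2. Gather mapped markers or BAC end sequences along the contigs. This matters most, because their positions don't depend on band sharing.
3. Filter sequence anchors to exclude misleading matches. Mask repeats, then require 90% identity to the reference over 80% of the read and fewer than 5 hits. Accept a clone only when its two ends are consistently oriented and under 300 kbp apart.
4. Declare a contig chimeric if at least two clones anchor to one chromosome and at least two others to another. A lone discordant clone is too little evidence. This rule cannot detect false joins within a chromosome, so limit the report accordingly.
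5. Calculate Q clones divided by total clones for each contig. Results are mixed across labs, so compare chimera rates between contigs at 20% or above and low-Q contigs of similar size and anchor count. A handful of chimeras won't decide it. If the high-Q group is clearly worse, try working down from the highest fraction. Otherwise, screen across the map.
6. Look up each false join in the archive to see which stage needs auditing. Undo an end-merge when the chromosome switch falls exactly there.
7. Rebuild the other confirmed chimeras at 1e-60. Separate those that persist by hand, following their anchors, and verify that each piece maps to one region.
8. Approve contigs anchored throughout to one continuous region, including Q-rich ones, and base the chromosome report on those anchors.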